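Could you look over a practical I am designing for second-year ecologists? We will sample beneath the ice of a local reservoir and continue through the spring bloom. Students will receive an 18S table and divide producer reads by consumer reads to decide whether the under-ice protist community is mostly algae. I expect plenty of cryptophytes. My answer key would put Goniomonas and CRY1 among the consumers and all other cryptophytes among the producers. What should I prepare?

Prepare a microscope check of the cryptophyte entry, since a large group placed in the wrong column can reverse the answer. Ahead of the spring bloom in Římov Reservoir, plastid-bearing cryptophytes are very scarce, although mainly photosynthetic genera dominate the cryptophyte metagenomic reads. Most surface eukaryotes then are cells that take up a cryptophyte probe and show no plastid, and CRY1 covers few of them. Whether anything similar happens under your ice is something to find out before writing the key.

First, split every water sample. Use one part for DNA, and keep the other in Lugol's solution in a dark cupboard.

Second, use settling chambers to count and size cryptophytes with plastids. Their concentration multiplied by their mean cell volume gives photosynthetic cryptophyte biovolume.

Third, select six to eight dates from ice cover to the bloom's end. Define a set of taxa and a size range covered by both microscopy and sequencing. Within that set, calculate the share of cells that are plastid-bearing cryptophytes and the share of reads that are cryptophytes other than CRY1 and Goniomonas. Plot the two together.

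Fourth, for an optional demonstration of the unpigmented cells, fix extra water with Lugol, formaldehyde and thiosulfate, filter it at 0.8 µm within 24 hours, and hold the filters at −20 °C. Label them by CARD-FISH with the probes CryptoB and Cry1-652. Students can tally positive cells with and without plastids as percentages of DAPI-stained eukaryotes.

Finally, write the key. Let P be other producer reads, H be consumer reads and C be the filtered cryptophyte reads. If your two plots match, including under the ice, students can calculate (P + C)/H as a ratio of reads. Otherwise, list C as unassigned, have them show how the ratio shifts between P/(H + C) and (P + C)/H, and give them the counts to judge how abundant cryptophyte producers are.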